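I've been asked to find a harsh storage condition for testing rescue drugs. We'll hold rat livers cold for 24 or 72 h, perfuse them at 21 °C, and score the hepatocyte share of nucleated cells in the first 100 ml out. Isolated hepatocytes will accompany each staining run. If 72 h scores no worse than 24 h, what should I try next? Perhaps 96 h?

A failed antibody is the obvious suspect, but the isolated hepatocytes would expose that. I'm less easy about letting the opening minutes of a washout speak for a whole organ. A damaged cell gets counted only if it is both whole and already loose. Heavier damage might destroy cells or leave them slow to detach, so a count can fall as injury grows.

My early sample is that first 100 ml, and in rat livers it does run backwards: the hepatocyte share can be about eightfold lower after 72 h than after 24 h. Whether lysis or delayed detachment is responsible isn't settled. Going to 96 h could mean abandoning a perfectly good severe model for one that no drug could rescue.

So I'll change the sample before changing the storage. Severely injured livers give up their intact hepatocytes later, and need grading on what accumulates throughout perfusion. I'll divert the first 100 ml, recirculate about 400 ml for three hours, and collect the mixed perfusate before any fresh flush. Within an hour I'll spin it at 200 g and stain, expecting the 72 h group now to score well above the 24 h group.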